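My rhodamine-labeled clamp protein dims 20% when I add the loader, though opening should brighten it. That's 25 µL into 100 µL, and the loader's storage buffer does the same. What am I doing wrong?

The dimming is just dilution. Adding 25 µL to 100 µL leaves the clamp at 80% of its starting concentration, exactly the drop you see with both loader and buffer. Multiply those readings by 1.25 and the real result is that the loader isn't changing the signal yet.

First check the nucleotide, since loaders need bound ATP to open a clamp. Include 1 mM ATP and 5 to 10 mM MgCl2, and leave out DNA, which triggers hydrolysis and lets the clamp close again. Next, you may have too little active loader, so titrate up to about 1 µM against 10 to 50 nM clamp. Premix clamp and loader, then start with 1 to 2 µL of concentrated ATP, so that any jump is almost free of dilution.

If it stays flat, check that the closed clamp is quenched to begin with, which requires a dye on both sides of the interface. It should show a strong absorbance band near 520 nm and brighten substantially in 0.5% SDS. If it doesn't, measure the labeling, then relabel freshly reduced protein if it's low or move the cysteines if it's complete. If it does brighten, test the loader's DNA-dependent ATPase with labeled and unlabeled clamp to distinguish inactive loader from interference by the dyes.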